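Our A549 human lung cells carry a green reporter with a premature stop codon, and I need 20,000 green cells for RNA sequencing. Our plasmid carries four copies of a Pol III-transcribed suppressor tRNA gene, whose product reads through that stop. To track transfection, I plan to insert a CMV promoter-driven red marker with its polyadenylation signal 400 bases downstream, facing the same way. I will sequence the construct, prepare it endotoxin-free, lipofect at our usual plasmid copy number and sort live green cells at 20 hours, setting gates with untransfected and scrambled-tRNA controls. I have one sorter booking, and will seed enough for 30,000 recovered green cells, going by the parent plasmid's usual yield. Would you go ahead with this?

Seeding for 30,000 cells when 20,000 are needed means the sort fails if yield drops by more than a third. That estimate comes from the parent plasmid, so I need to decide whether the new one will make as much suppressor tRNA.

Delivery comes first. The marker adds roughly one and a half kilobases, which may reduce lipofection a little, but copy number is matched and the DNA is endotoxin-free. I doubt that alone would use up the margin.

Once in the nucleus, CMV loads Pol II heavily. It points away from the tRNA genes, which looks safe on a linear map. However, a polyadenylation signal cuts the RNA without immediately stopping the polymerase, which can continue for kilobases. On a circular plasmid, that can carry it through the backbone and into the tRNA genes from behind. Pol III depends on factors bound within and just upstream of each gene, and passing polymerases could disrupt them. All four copies share that exposure, as well as sitting beside a very strong enhancer. Less tRNA would mean less readthrough, and at only 20 hours, dim cells could fall below the green gate while looking well transfected in red.

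The suppressor might also read through the marker's own stop codon, if it matches, but that would mostly affect red signal, which is not what is being collected. Red spilling into the green channel is a routine gating matter. Your controls can identify true green cells, though on sorting day they cannot replace missing ones.

I would therefore not commit the booking on the parent's yield. Reduced tRNA output is a credible risk, and although I am unsure of its size, a loss above a third would not surprise me. Build the construct, compare it with the parent in a small transfection, and count green cells at 20 hours on an analyser or microscope. Then seed for the sort from the new plasmid's measured yield.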